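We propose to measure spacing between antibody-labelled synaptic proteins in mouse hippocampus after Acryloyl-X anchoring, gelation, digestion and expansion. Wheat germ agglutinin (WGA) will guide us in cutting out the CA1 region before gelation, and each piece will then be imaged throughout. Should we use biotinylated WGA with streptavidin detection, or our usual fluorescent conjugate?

Review. A label here meets a digestion, which can strip weakly held material and create false absences. Warm enzymatic harvesting similarly dims a macrophage surface marker, probably by cutting it. WGA may well wash out, probably because it has few lysines to anchor. Accounts vary, so a project needing expanded WGA should check retention and pilot transfer to acrylamide-modified streptavidin.

However, the loss matters only if someone reads that signal afterwards. Your WGA has finished its work once CA1 is cut out, and every distance comes from antibodies, which generally anchor adequately. Use the fluorescent conjugate, trim under its guidance, and then anchor, gel, digest and expand as usual.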